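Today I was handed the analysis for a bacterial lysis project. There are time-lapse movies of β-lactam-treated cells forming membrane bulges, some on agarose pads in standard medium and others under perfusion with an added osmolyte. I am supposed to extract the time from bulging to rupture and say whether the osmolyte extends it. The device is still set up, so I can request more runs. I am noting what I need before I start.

Growth is what carries a bulge to rupture, and one knocked loose by even mild flow can last without growing. Long times under perfusion therefore needn't mean osmotic protection, and the pads can't settle it. I'll request an otherwise identical perfusion run without osmolyte as my comparator. Whenever I see a gap or independent drift, I'll enter detachment as its own competing outcome, then report its frequency alongside lifetimes with and without those bulges. This explanation is only partly established, so I'll check my longest radius traces for plateaus following separation.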